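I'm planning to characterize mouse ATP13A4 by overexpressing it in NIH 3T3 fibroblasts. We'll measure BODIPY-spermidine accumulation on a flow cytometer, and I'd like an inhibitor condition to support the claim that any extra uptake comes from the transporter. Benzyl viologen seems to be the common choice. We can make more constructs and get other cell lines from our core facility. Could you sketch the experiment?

Test the blocker before you rest a claim on it. Benzyl viologen lowers native uptake in MCF7 cells, but has no detectable effect in MCF10A cells overexpressing human ATP13A4, even with uptake raised tenfold or more. The spermidine analog MGBG does reduce uptake there. Neither outcome can be assumed for the mouse protein in fibroblasts, so compare the two drugs.

1. Make a matching line overexpressing an inactive mutant, the mouse counterpart of human D486N. This is your most important control, because the gap between wild type and mutant is what assigns uptake to the transporter.
2. Plate both lines alongside parental fibroblasts. Include MCF7 cells to confirm that both drug stocks work.
3. Give each line vehicle, 10 µM MGBG for 30 minutes, or 1 mM benzyl viologen for 90 minutes. Stagger the starts so that the pretreatments finish together.
4. Add 1 µM BODIPY-spermidine for 2 hours, wash, and measure fluorescence and viability. Avoid longer exposures, as both drugs can harm cells and MGBG also inhibits polyamine synthesis.
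5. Look at the vehicle samples first. You need wild type clearly above mutant before you can judge either drug. If there is no gap, check expression and assay conditions before going further.
6. Calculate the same gap under each drug and compare it with the vehicle gap.

This will tell you which blocker is usable in your cells, though it won't explain any failure. In particular, an unchanged signal under a drug is no reason to call the transporter inactive when the mutant comparison says otherwise.

If benzyl viologen clearly shrinks the gap and the cells stay healthy, keep it. If only MGBG does so, adopt MGBG. If neither does, both may have failed as blockers, and you should base your claim on wild type versus mutant.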